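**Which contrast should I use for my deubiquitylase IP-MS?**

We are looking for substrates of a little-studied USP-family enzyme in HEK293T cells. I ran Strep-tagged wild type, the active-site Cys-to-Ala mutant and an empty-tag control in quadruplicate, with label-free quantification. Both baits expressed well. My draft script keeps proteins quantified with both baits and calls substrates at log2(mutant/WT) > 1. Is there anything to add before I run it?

**Accepted answer**

Add WT versus empty tag as a search for substrates in its own right, and remove both of your current filters. They assume that the dead enzyme traps its targets. Some do, but an alanine mutant can also carry free ubiquitin and fail to bind a substrate that WT recovers. Your script would reject that protein.

Call hits for each bait against the tag (twofold at 5% FDR is a reasonable start) and take the union. Then use log2(mutant/WT), corrected for bait abundance, to describe them. Positive values suggest trapping, negative values suggest a need for an intact or vacant active site, and values near zero exclude nothing. Keep anything reliably detected with WT alone.

Also run a ubiquitin western without letting 8–17 kDa run off the gel. If mono- or di-ubiquitin is prominent only with the mutant, pursue the WT-only group first. The precedent is UCHL3 with Ku80, and blockage by ubiquitin is inferred, so let your own blot guide you. Validate binding and catalysis separately.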